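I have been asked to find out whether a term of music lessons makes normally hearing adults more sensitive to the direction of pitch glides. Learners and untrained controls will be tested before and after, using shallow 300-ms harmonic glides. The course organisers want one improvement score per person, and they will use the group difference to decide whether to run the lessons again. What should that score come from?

Ordinarily I would collect "up" or "down" labels while randomising base pitch, but adults still answer shallow glides partly by height. An apparent training gain could then just be a change in that habit.

Nobody needs to name direction here, and odd-one-out largely removes the bias. I'll play a reference and two glides, one reversed, and ask which differs. All three will share one frequency range, with 300-ms gaps, a 100–150 Hz base drawn per trial and ±3 dB level variation per glide. My score will be the change in threshold at d′ = 0.77.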